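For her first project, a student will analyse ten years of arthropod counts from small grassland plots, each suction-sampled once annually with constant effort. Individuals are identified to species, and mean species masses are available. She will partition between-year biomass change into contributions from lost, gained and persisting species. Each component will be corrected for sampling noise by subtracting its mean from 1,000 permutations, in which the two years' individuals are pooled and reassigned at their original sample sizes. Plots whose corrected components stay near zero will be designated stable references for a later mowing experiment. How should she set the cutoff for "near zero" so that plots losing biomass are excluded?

Before choosing a cutoff, consider what a corrected value of zero would mean. Her permutations keep each year's number of individuals fixed and shuffle only their identities. The corrected components therefore measure departure from two random draws, of those sizes, from one community.

Suppose a plot falls from 1,000 individuals to 500, with the same species proportions and a mean mass of 2 mg. It loses 1,000 mg, half its biomass. Every permutation also assigns 1,000 individuals to the first year and 500 to the second, so the average permuted loss is also 1,000 mg. Rare species drop out of the permuted samples just as they do from the real one. After subtraction, the lost, gained and persisting components all have an expected value of zero, exactly as in an unchanged plot.

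Fixing sample sizes would make sense if they reflected differences in effort. Your effort is constant, so the counts carry the abundance signal, and the correction removes it. More permutations would only estimate the subtracted loss more precisely. Using mean species masses hides changes in body size within species, but that is secondary here. Weather on the sampling day adds noise, which ten years of data help to average, though they cannot restore a signal that has been subtracted.

No cutoff on these components will therefore exclude plots losing biomass, and even a steeply declining plot could become a reference. She should select on uncorrected total biomass instead, fitting a ten-year trend for each plot and accepting it only if the confidence interval lies within a margin set beforehand, small relative to the mowing effect you want to detect. That also prevents noisy plots from passing merely because their decline is not significant. The corrected components can still describe compositional change, but should not decide which plots are stable.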